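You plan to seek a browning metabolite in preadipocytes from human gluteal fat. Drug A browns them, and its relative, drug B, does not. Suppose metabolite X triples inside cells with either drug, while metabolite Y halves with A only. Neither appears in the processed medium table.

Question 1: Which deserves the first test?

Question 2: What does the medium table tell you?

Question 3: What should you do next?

Answer 1: Only Y distinguishes the browning drug from its inactive relative, so Y comes first. In human preadipocytes, a metabolite can fall inside treated cells, rise in the medium, and still induce browning when added. X's larger change also occurs without browning.

Answer 2: It gives no grounds for rejecting either, because intensity thresholds remove weak but real peaks.

Answer 3: Search the raw medium files for Y, including below the threshold. Then titrate Y onto fresh cells, scoring browning against vehicle and drug A and measuring viability.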